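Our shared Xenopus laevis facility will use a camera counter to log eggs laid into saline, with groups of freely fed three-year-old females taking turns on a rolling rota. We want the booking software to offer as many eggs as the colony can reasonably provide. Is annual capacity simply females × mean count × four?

That figure would understate capacity by almost half, because a rested female lays a similar number again one week later. Obtain approval for paired 500 U hCG injections, seven days apart, followed by three months off. The additional procedure brings a higher corticosterone peak that later resolves.

Egg counts won't reveal that fewer second-clutch eggs cleave, a drop not firmly tied to re-induction. Check against rested females using shared sperm, and try inseminating extra eggs if needed. Program two collections per turn.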